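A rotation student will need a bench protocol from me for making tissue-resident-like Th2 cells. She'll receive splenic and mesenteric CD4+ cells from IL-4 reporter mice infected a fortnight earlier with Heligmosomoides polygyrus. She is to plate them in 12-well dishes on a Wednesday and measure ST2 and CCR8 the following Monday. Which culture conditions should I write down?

Our usual template was written for cells with no past, and hers will arrive with two weeks of experience. When the starting material is further along than a method assumes, a step that used to be essential can become a hindrance, and it gets copied because it looks so routine.

For her, that step is coating with anti-CD3/CD28. The worms will already have primed these cells, and further receptor stimulation leaves fewer ST2+ cells, by percentage and by count, even with IL-33. The reason isn't known. She'd see thriving cultures and probably blame her staining.

I'll write: "Do not add anti-CD3/CD28 or parasite antigen. IL-4 and anti-IFN-γ are unnecessary. Seed 600,000 cells in 1.2 mL complete RPMI per uncoated well. Add 100 U/mL human IL-2 and 25 ng/mL mouse IL-33, and culture for five days. To increase yield, add both IL-25 and TSLP at 25 ng/mL each. Either alone won't help."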